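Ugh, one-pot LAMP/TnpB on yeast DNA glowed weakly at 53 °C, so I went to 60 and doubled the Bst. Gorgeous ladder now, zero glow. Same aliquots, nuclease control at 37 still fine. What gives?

Most likely 60 °C is too hot for your TnpB, and 53 was already marginal. The 37 °C control only shows the stock is healthy. Extra Bst may also inhibit cleavage, or the ladder could be nonspecific.

1. Add 1 µL of product to 20 µL of fresh TnpB mix at 37 °C, away from your setup bench. No glow, or a ladder in your no-template control, means checking primers, contamination and the guide's target and TAM.
2. If it glows, run the complete mix with the original Bst amount at 42 to 54 °C in 2 degree steps, with no-template controls, reading at 40 and 90 minutes. Expect an optimum near 48, depending on your TnpB and primers.
3. Choose by glow over the control, even without a ladder. Each activated TnpB cuts many reporters, so modest amplification is enough.
4. If it's faint, try a third of the primers and 30% less Bst, since both can suppress cleavage.

If that stays weak, amplify at 60, cool, then spin in TnpB from the cap (heated lid off), or switch to AapCas12b.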